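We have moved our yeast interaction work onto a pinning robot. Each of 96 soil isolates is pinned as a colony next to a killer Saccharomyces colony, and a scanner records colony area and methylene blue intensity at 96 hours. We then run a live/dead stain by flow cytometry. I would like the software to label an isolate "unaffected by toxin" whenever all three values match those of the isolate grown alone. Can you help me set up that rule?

Have that rule output "no killing detected; morphology not assessed." Your instruments measure growth once and death twice. A colony whose cells stay alive but later elongate could look normal on all three channels.

To earn a stronger label, add a second stage:

1. Pin each apparent negative beside the producer and, separately, beside its confirmed toxin-cured derivative, in about ten independent replicates. A colony grown alone cannot control for a neighbor using up nitrogen, which also promotes elongation.
2. Keep scanning, and inspect the facing edges for white or raised growth. Every second day for a fortnight is an unvalidated starting point.
3. Sample facing and far edges for microscopy, however ordinary they look. Apply one length-to-width cutoff and compute the ratio of elongated to normal cells.
4. Flag a toxin-associated shape response when the increase appears beside the producer only. Reserve "no response detected" for isolates with unchanged growth, survival and shape at the end, with working controls.

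The evidence for this response is narrow, so check your spacing and timing with a known halo-forming pair if possible.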